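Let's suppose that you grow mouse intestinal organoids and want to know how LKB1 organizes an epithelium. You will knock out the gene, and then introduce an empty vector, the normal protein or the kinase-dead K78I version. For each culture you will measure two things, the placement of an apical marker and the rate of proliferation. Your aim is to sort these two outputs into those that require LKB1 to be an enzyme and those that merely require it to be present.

Think about what you would say if K78I fixed the apical marker and left proliferation unchanged. It is tempting to call the first effect structural and the second catalytic. But K78I is reported to keep about a tenth of its activity, and it can look null in one assay while working in another. A split like that would leave you unable to say whether either output is free of catalysis.

So first, and most importantly, add D194A, which is inactive. In gene expression, D194A sits nearer the knockout, and K78I sits nearer wild type. You now have four cultures.

Second, match the amount of LKB1 protein. A workable starting point is a lentivirus with an EF1a promoter, used at a multiplicity of infection below 1.

Third, blot all four for LKB1 and phospho-SIK. Alongside them, load wild-type lysate diluted into knockout lysate, so that you can see how faint a signal you can detect. If K78I gives more phospho-SIK than empty vector, you have confirmed residual activity. If it doesn't, the activity may be under your detection limit, and D194A stays in. If D194A expresses badly or raises phospho-SIK, stop and resolve that. If you can't get enough material to blot, assume that K78I is partly active.

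Fourth, score polarity and proliferation separately, and make sure that wild type rescues each one. Then there are three patterns to know. When both mutants rescue, you have support for kinase independence. When K78I rescues and D194A fails, residual activity is probably sufficient. When neither rescues, the output probably needs more activity than K78I supplies.

Fifth, before you attribute any failure to lost catalysis, confirm that the mutant reaches the right place and binds its usual partners.

Now do your sorting, and put an output in the "merely present" column only when D194A restores it.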